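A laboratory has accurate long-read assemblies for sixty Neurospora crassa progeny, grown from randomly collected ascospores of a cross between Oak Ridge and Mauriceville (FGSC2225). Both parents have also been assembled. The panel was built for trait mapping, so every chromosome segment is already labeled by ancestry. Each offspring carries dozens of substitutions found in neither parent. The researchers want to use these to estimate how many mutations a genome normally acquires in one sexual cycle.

Most of these substitutions arise through repeat-induced point mutation (RIP), while the parental nuclei are still separate. Each genome therefore enters meiosis with its own expected number of mutations, which we can call a for Oak Ridge and b for Mauriceville.

A random spore inherits any given mutation with probability one half, so its expected count is (a + b)/2.

This mean represents a proficient rate only if both parents perform RIP. Mauriceville, a natural rid mutant, is largely deficient and is not rescued by a proficient partner. With b around five and a likely above a hundred, the mean is close to a/2. Sequencing more spores cannot remove that bias, so the terms must be estimated separately.

1. Check each parent's rid sequence, and assign every new mutation to a parent by its surrounding polymorphisms.

2. Classify sites as duplicates (self-alignments exceeding 65% identity over at least 100 bp), their 400 bp flanks, or the remainder. Measure the recovered fraction, r, of simulated mutations in each class.

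3. For each parent and class, let n be the mutation count across all spores. Let F be the fraction of that parent's class inherited by each spore, summed over spores. Here F should be near thirty.

4. If the class gains m mutations per cycle, the expected count is m × r × F. Thus m = n/(r × F), and summing the three classes gives that parent's rate.

5. Judge competence in each genome. With active RIP, nearly 90% of mutations occupy duplicates, and about 90% of those are C-to-T or G-to-A, mostly in clusters on one strand.

6. Provided Oak Ridge passes, report a as the proficient rate and b separately. Any duplication meant for RIP likewise belongs in the proficient parent.

Evidence on Mauriceville is limited, so inspect its segments for residual RIP. Random spores cannot distinguish 2:2 from rare 3:1 events, which requires tetrads. Proficient strains also differ widely, so a typical rate needs several crosses.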